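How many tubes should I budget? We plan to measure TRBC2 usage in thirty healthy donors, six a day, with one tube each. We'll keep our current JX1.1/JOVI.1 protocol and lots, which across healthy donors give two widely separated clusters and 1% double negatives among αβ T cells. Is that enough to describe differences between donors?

Differences in a gated percentage can be artificial when positives overlap background, because each sample loses its own share. Some anti-TRBC2 stains, including SAM.2, can undercount like this, and normalising to single positives doesn't undo it. Labs get mixed results, so the thing to check is your own double-negative fraction, where missed cells would land.

Yours is 1%, with well-separated clusters, so the overlap that causes the error is absent. You already have the preferred method, a dual stain that accounts for nearly every cell, and need neither another clone nor the TRBC1-only fallback for healthy cells. Budget thirty tubes plus your normal controls, and report TRBC2+ cells out of all αβ T cells.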